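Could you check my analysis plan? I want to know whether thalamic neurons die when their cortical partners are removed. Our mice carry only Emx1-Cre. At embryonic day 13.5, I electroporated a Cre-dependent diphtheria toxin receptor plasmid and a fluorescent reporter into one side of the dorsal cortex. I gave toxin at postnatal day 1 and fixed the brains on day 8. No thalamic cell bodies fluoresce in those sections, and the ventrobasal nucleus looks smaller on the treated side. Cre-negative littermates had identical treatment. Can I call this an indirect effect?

Yes, provided the counts confirm it. An unlabeled region at the endpoint can mislead when every cell inherits a Cre-dependent receptor allele. In that design, cells outside the intended target may carry enough receptor to die at dosing even though their reporter signal later fades. You would then need a map at the dosing age and daily staining for death.

Your receptor, however, came on a plasmid delivered to dorsal cortex. Thalamic neurons arise from separate progenitors in the diencephalon, and your mice have no inherited receptor allele. There is nothing for Cre to activate in those neurons, so the ordinary analysis of your day 8 brains will do.

1. Confirm the cortical lesion. Count neurons in every layer within fixed-width strips, and record whether the affected patch includes somatosensory cortex, which is the partner of the ventrobasal nucleus.

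2. Select thalamic sections at regular intervals through the whole nucleus, stain for a neuronal marker, and code the slides so that the counter does not know the genotype or side.

3. Estimate both the volume of the nucleus and its total neuron number. A smaller nucleus could reflect lost axons or smaller cells, so area alone will not answer your question.

4. Report 100 × ablated count / control count, taking the control from the electroporated side of your toxin-treated Cre-negative littermates. This accounts for both surgery and toxin. The opposite thalamus provides a useful additional comparison.

5. Treat each mouse as one observation, and show the individual values with their uncertainty, since electroporated patches vary in size.

If neuron number falls, describe the loss as secondary to the cortical ablation. The counts will not tell you whether the neurons lacked a target for their axons or input from the cortex, so leave that mechanism open. You do not need an additional reporter cohort for this conclusion.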